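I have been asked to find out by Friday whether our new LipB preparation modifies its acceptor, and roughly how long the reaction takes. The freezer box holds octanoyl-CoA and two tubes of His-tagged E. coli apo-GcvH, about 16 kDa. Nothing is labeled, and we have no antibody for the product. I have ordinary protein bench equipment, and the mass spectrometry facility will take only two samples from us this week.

I need a cheap readout for many time points. The gain is 126 Da, under 1%, which would normally put me off SDS-PAGE. That argument assumes mobility follows mass, though, and GcvH is small, acidic and poor at binding SDS. Its octanoylated form runs as a distinct band below apo on a 12% SDS gel. A native gel of that percentage separates them less well, so I will pour the SDS gel.

I will incubate 5 µM LipB, 25 µM GcvH and 75 µM octanoyl-CoA at 30 °C in 50 mM Tris-HCl, pH 8.0, with 200 mM NaCl. Aliquots at 0, 5, 10, 20, 30 and 120 minutes will go straight into SDS loading buffer, to 1×, and then to −20 °C.

Before using them all, I should adjust the load and run length until apo mixed with endpoint gives two bands. Apo and no-enzyme lanes will mark the starting position. Conversion is lower / (upper + lower), which stays approximate until I calibrate with known mixtures. The facility gets the apo protein and the endpoint.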